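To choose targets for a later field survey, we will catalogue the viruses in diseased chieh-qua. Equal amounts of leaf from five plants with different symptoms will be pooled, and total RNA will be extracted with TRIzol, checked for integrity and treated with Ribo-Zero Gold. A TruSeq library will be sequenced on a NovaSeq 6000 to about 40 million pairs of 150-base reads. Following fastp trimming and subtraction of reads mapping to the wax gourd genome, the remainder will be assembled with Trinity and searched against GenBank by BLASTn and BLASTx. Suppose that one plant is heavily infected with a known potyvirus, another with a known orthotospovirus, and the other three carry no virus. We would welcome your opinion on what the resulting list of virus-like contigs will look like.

The list should be dominated by the two viruses: a near-complete potyvirus genome of roughly 10 kb, and orthotospovirus L, M and S segments of roughly 9, 5 and 3 kb, possibly as several overlapping contigs.

Could library preparation, sequencing or assembly have manufactured such hits? These steps can yield chimeras and trace contaminants, but random errors cannot build coherent viral genomes, and stray reads usually give short, shallow contigs. Heavy infections, even diluted fivefold by pooling, should give roughly hundreds-fold coverage or more. Any minor artefacts would therefore leave the result unchanged. Expect two clearly identified viruses, closely matching their GenBank references, and take both forward as survey targets.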